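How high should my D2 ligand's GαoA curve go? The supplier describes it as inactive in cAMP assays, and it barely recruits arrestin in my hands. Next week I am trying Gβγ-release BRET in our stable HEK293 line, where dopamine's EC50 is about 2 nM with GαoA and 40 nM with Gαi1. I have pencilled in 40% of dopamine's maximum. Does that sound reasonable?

**Best answer:** Pencil in 95-100%. That twentyfold potency gap signals strong amplification, so spare receptors can carry even a cAMP-silent agonist to the sensor's ceiling. Compare efficacies with Gαi1 or arrestin instead. If you want bias, fit the operational model, subtract dopamine's transduction coefficient, log(τ/KA), from your ligand's in each pathway, and test whether the remainders differ. Not every lab sees this saturation, so run the weak partial agonist aripiprazole alongside. If it also reaches dopamine's maximum, your GαoA plateaus cannot distinguish weak agonists from strong ones.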